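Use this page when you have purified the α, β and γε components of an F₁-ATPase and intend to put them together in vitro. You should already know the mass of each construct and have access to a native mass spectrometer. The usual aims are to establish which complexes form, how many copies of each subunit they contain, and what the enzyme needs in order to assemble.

1. **Prepare five reactions together.** Use ATP, ADP, ATPγS, AMP-PNP and a blank without nucleotide. Combine α, β and γε at 3:3:1, with nucleotide and MgCl₂ at 2 mM each, and hold at 4 °C for an hour. One analogue cannot represent the rest. AMP-PNP can end at α₂β₂γε even when hydrolysis is dispensable, so try ADP or ATPγS first for ATP-free rings.

2. **List all expected masses beforehand.** Subunits add in pairs, so use M(n) = M(γε) + n[M(α) + M(β)] for n = 1, 2 and 3, with tags included. For LILBID, list M/z for charges one through five. A complex one pair short is nearly 30% lighter.

3. **Protect the complexes during measurement.** Leave nucleotide and magnesium in the ammonium acetate, because the sharper peaks gained by dilution come with dissociation. Desorb gently and allow for species that have shed the loosely held ε.

4. **Score the largest species for every ligand and mutant.** The third pair appears sensitive to changes that earlier steps tolerate, so dimers do not prove success. Score a ring as missing only when the ATP reaction shows one under the same settings.

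5. **Confirm absences independently.** Use size-exclusion chromatography, since weakened dimers can survive a column while barely registering in spectra. Binding of δ is a further test because it seems to require a closed ring.

6. **Assay activity against enzyme assembled in cells.** Correct composition can accompany activity that is lower by two orders of magnitude or more. Treat the figure as rough, because some protein remains unassembled.

Results from different groups are mixed, so rely on step 1 for your own enzyme. Spectra alone cannot tell failed closure from easy breakage. Do not carry this warning over to preassembled F₁, or to thermophilic enzymes that form α₃β₃ without nucleotide.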